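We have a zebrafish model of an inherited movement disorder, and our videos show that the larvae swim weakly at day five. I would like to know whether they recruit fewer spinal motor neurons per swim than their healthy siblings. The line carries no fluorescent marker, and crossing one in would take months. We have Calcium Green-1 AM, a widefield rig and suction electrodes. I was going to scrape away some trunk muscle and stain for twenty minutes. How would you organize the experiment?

The muscle you plan to scrape contains the motor axons that are thought to take up the dye. Removing it risks losing both loading and nerve signals, while letting dye into interneurons. Take off only the skin, and extend staining to a full hour so the somata have time to brighten.

Dissolve 50 µg of dye in 20 µL of Pluronic F-127:DMSO (1:4) and dilute 1:50 in Ringer's. Under 0.02% tricaine, skin both sides of the midbody and incubate in darkness. Wash well, paralyze with 0.1 mM α-bungarotoxin and remove the anesthetic. Image at about 20 Hz while recording from an intermyotomal cleft.

Using background-subtracted signals and a resting baseline F0, count cells whose (F − F0)/F0 exceeds 10%, checking that cutoff against noise. Even healthy larvae have silent cells in a given swim.

Expect roughly four in five local motor neurons to load, with few other cells. The evidence is thin and relies on a substitute dye. Your mutation could also affect uptake, so compare labeled cell counts and brightness between genotypes before interpreting recruitment.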